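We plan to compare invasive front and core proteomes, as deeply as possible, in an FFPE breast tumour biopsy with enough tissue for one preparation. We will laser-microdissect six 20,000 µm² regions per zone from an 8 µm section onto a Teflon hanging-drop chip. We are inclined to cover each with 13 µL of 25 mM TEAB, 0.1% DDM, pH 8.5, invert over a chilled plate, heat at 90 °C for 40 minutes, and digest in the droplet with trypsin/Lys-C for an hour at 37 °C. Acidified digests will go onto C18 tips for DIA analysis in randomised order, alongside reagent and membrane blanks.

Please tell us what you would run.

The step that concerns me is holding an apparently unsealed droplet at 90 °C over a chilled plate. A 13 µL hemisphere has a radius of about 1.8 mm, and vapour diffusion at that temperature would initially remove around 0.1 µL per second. That rate applies to open air, though. Each inverted drop is enclosed by a well, which needs less than a microlitre of water to saturate once warm, so evaporation should soon slow.

With depth as the goal, I would also ask which parts of the recipe were inherited from a different vessel. DDM protects against adsorption in tubes, whereas here the contact area is small and detergent lowers the surface tension holding the drop. Reasoning only suggests that it may be unnecessary. It took experiments, so far limited in scope, to find that DDM tends to reduce protein and peptide identifications, even at low doses. The cause is unsettled and laboratories disagree, so check it on your own chip.

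Use spare FFPE tumour to compare zero and 0.1% DDM, with five matched regions each, and count identifications from separate searches. Unless detergent clearly wins, run all twelve biopsy regions in 13 µL of 25 mM TEAB alone, keeping your heating, digestion and blanks.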